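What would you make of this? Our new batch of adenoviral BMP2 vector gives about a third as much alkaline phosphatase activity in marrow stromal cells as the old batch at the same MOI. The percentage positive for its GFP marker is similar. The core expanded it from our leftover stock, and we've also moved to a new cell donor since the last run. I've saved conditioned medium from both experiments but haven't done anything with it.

The new donor is my best bet. Marrow stromal cells vary widely in their alkaline phosphatase response to BMP2, easily by threefold. Similar GFP percentages suggest comparable delivery, but don't establish equal BMP2 output.

Run a BMP2 ELISA on both saved media at a few dilutions, provided collection times, volumes and cell numbers were comparable. Similar concentrations point to donor responsiveness. Lower BMP2 raises suspicion of the batch, although donors can also secrete differently.

The next possibility is a lower effective dose, because titration methods differ and percentage GFP plateaus. Compare GFP intensity and titre both stocks together. Expansion may also have enriched a variant that kept GFP but lost BMP2 expression. That's more likely if BMP2 lies between two CMV promoters facing the same way, since even a human and simian pair can recombine and delete it. If output is low at matched infectious dose, compare BMP2 copies per backbone copy in both stocks and the plasmid by qPCR, sequence the cassette, and have the core test for replication-competent virus. Remake a faulty stock from plasmid or the earliest seed. If the promoters recombined, rebuild with an unrelated one such as EF1α replacing one CMV, or the loss may recur.

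The deciding experiment is both batches on both donors, as far as supplies allow, with GFP-only virus and recombinant BMP2 at 100 to 300 ng/ml as controls. Match passage, serum lot, ascorbate and dexamethasone, and read activity around day seven, normalised to DNA or protein. Even without old virus or cells, a poor response to recombinant protein implicates the new donor. In that case, screen two or three donors and bank a responsive one at low passage.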